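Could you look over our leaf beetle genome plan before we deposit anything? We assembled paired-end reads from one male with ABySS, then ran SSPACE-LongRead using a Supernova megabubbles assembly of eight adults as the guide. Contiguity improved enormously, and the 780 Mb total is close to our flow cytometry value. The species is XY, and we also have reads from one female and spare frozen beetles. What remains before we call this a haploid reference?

Depositing now would probably publish many alleles as separate genes. Megabubbles output includes both haplotypes, and scaffolding can carry them into clean contigs, leaving many or most complete BUSCOs falsely duplicated. Flow cytometry counts repeats that never assemble, so your size match validates nothing.

Replacing the guide matters most.

1. Make a linked-read library from one beetle, export with pseudohap2, and keep one pseudo-haplotype. Re-exporting your pool is an untested remedy.
2. Examine that file for duplicated BUSCOs, half-depth regions and length above a k-mer estimate. If these indicate leftover allelic copies, run Purge Haplotigs and reassess before scaffolding again.

Then audit the old and new builds.

3. Run BUSCO on all inputs and intermediates to find where duplication enters. Copies that come mostly in pairs fit retained haplotypes.
4. Score any annotation too, using one isoform per locus, since genome mode can understate duplication.
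5. Total the scaffolds of at least 250 bp and compare with a k-mer estimate from one beetle. Pooled reads can inflate that estimate.
6. Label BUSCOs as duplicated or single-copy in the suspect build. Map raw reads to the nonredundant assembly and calculate each gene's mean depth there, with and without MAPQ 0 alignments.
7. Divide the duplicated group's median depth by the single-copy group's. A value near one indicates artifacts, while a value near two supports real copies, which you should retain. Use a one-sided Kolmogorov-Smirnov test to ask whether the duplicated group runs deeper.
8. Confirm that you can detect a twofold difference. X-linked genes should have half the autosomal depth in your male and equal depth in your female.

The evidence for the effect's size is narrow, and pooling's own contribution is uncertain, so let your input and output comparison tell you how much was added.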